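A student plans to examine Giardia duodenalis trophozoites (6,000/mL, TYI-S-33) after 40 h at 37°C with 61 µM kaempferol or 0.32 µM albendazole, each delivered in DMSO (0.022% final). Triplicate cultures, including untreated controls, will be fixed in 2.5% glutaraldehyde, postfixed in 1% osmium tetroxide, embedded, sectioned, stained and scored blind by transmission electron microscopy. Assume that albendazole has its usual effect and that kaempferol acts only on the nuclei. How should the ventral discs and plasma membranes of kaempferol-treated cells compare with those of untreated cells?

Kaempferol-treated cultures differ from untreated ones in receiving solvent as well as drug, so any DMSO effect would not cancel in that comparison. The question is whether there is enough to matter. A concentration of 0.022% is about 3 mM, or roughly one DMSO molecule per 18,000 water molecules. Membrane and cytoskeletal disturbance generally requires concentrations around the percent range, some fifty times higher, and Giardia is routinely grown with 0.1% or more as a vehicle. DMSO equilibrates across membranes and does not progressively accumulate, so 40 hours will not close that gap. A vehicle control would complete the design, but solvent damage is very unlikely.

The cultures may also differ in density and attachment at harvest. Starting from 6,000 cells per mL, a rough doubling time of 8–12 hours gives 60,000–200,000 per mL, well short of overgrowth, so the controls should remain healthy. Collecting both floating and attached cells after chilling avoids selecting different populations. Fixation and sectioning are shared, and an obliquely cut disc can look incomplete in any group, but neither should produce a consistent treatment difference.

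On the stated assumption, the ventral discs and plasma membranes of kaempferol-treated cells should look like those of untreated cells. The discs should retain their ordered microtubules and microribbons, and the membranes should remain continuous, with abnormalities confined to the nuclei. Albendazole-treated cells should instead show distorted shapes and disrupted or fragmented discs, confirming that the preparation can reveal such damage.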